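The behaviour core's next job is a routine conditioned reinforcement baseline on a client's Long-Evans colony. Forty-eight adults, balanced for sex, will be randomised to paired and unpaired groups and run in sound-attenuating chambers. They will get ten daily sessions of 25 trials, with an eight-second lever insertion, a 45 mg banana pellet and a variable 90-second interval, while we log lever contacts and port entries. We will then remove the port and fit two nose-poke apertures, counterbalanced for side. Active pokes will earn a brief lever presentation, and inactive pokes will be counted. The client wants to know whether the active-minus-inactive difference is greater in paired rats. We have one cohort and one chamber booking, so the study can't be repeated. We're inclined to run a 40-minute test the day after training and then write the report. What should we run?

With only one cohort, we need to know whether anything besides learned value could enlarge the active-minus-inactive difference in paired rats. The lever moves, makes a noise and can be handled, so rats may work for it even without a history of food. However, the unpaired group has had the same exposure and earns the same event, so the client's comparison already allows for that. General activity should show up in the inactive aperture, and counterbalancing handles side preference.

The pellets also make the chamber itself a signal for food, but both groups receive the same number. Removing the port could provoke searching, and the new apertures may attract it, yet neither gives a reason to favour the active hole. Removal also stops port checking from competing with poking. If the unpaired lever has come to signal the absence of food, it could widen the difference somewhat, but that still falls within the paired-versus-unpaired question we were asked.

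Some paired rats will probably approach the port during training instead of the lever, and they may later work less for the lever. That risks a smaller group effect, and we cannot know this colony's mix beforehand. Still, the mix is part of its baseline, and our logged contacts and entries will help explain it. Twenty-four rats per group gives reasonable sensitivity to a substantial effect, and 250 trials should be ample for learning. Presenting the lever without food will gradually extinguish its value, so a longer test would probably add little, while a much shorter one would limit the chance to discover the new response.

We will run the study as proposed, with the 40-minute test on the day after training, and report the between-group difference in active-minus-inactive pokes with its confidence interval.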